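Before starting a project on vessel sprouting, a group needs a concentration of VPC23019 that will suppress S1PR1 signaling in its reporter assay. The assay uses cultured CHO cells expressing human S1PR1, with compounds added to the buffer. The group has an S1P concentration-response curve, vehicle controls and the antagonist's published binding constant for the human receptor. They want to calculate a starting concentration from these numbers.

The signal arises when S1P occupies its receptor. With agonist concentration A and dissociation constant Kd, occupancy is A/(A + Kd). A competitive antagonist at concentration B, with binding constant Ki, changes this to:

Occupancy = A/[A + Kd(1 + B/Ki)].

Producing the same signal therefore takes r = 1 + B/Ki times as much agonist. Rearranging gives B = Ki(r − 1).

This calculation requires that Ki describe the receptor present and that the added concentration approximate what reaches it. Neither is assured when zebrafish embryos are bathed in drug. There, VPC23019 is used at 50 µM and seems to block several subtypes, so targets must be established by rescuing overexpression of each fish receptor.

Here the receptor is human, matching the published constant, and it faces the buffer directly. The ordinary calculation is appropriate. For a hundredfold shift, start at 99 times Ki and bracket that concentration with threefold steps. Preincubate, stimulate with S1P near its half-maximal concentration, and select the lowest dose that brings the response close to baseline.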